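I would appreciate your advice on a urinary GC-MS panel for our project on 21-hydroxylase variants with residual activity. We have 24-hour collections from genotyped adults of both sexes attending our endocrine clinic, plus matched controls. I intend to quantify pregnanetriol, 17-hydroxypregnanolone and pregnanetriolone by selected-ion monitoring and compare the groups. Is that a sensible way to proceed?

Urinary markers depend on which precursor accumulates and how the species metabolizes it. Adult mice lack adrenal CYP17A1 and hydroxylate progesterone heavily, so their urine calls for tetrahydroprogesterone with three added hydroxyls. Your samples come from clinic patients, whose adrenals express CYP17A1. They accumulate 17-hydroxyprogesterone and 21-deoxycortisol, and your three analytes are the established metabolites. Go ahead with the panel. Hydrolyze, extract and derivatize as usual, calibrate with authentic standards, and compare daily excretion with your controls and with reference ranges for age and sex.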